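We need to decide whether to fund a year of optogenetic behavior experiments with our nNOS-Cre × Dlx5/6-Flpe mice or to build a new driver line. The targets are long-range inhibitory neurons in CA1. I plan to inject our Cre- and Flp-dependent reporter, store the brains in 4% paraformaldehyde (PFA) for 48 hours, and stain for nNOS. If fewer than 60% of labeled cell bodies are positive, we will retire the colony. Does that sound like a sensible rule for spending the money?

The usual approach treats every unstained soma as mistargeted, but your fixation hides much of the nNOS signal and could cost you a good line. Expect only about a third of these somata to stain after 48 hours in 4% PFA, which fails your cutoff. With brief 1% fixation, about three quarters stain, which passes it. Drop-fix the validation brains in 1% PFA for less than 24 hours. Examine dendrites as well, because some cells are positive only there. Keep the colony, and apply your funding rule to that tissue.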